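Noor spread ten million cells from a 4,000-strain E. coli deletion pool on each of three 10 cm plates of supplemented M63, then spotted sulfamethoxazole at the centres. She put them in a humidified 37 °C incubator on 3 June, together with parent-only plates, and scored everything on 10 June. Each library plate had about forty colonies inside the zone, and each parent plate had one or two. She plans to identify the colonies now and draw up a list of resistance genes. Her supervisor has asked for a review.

A hasty reading of a sulfonamide plate would miss real resistance genes. The lawn can look complete at 48 hours while resistant cells inside the zone are still too inhibited to form visible colonies, and they may need about a week. Noor's plates ran from 3 to 10 June, however, which is the full seven days. Her reading was not early, and she should proceed as planned.

1. She can accept the coverage. Cells per strain under selection equal (cells plated / number of strains) × (selective band area / plate area). Taking the band inside the zone edge as roughly 200 mm² gives (10,000,000 / 4,000) × (200 / 7,850), or about 60 cells per strain on each plate.

2. She can accept the controls. They were incubated for the same week, so they account for spontaneous mutants and any fading of inhibition. One or two colonies against about forty is a small background.

3. She should photograph the plates, pick well-separated colonies from inside the zones, and identify their deletions by sequencing. Up to about 48 per plate is reasonable, so she can take nearly all of them.

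4. She should call a gene only when at least two separate colonies carry its deletion. A lone colony could owe its survival to an unrelated mutation.

5. She should mix each candidate 1:500 with the parent and repeat the assay with the same seven-day incubation. If three or four of four colonies tested from inside the zone are the candidate, it is strongly confirmed.

Her report should state the medium, temperature and incubation time, and note that very small effects, essential genes and deletions that disrupt neighbouring genes may be missed. Those are the ordinary limits of this screen, and they give her no reason to repeat it or to postpone picking.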